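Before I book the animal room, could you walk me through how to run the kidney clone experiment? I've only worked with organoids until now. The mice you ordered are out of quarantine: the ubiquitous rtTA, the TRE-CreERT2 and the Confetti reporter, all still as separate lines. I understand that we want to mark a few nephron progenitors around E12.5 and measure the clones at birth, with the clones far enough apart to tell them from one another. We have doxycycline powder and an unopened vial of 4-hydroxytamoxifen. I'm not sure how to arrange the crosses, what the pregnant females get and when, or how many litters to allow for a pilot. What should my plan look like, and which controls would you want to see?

I'd cross rtTA to TRE-CreERT2, then mate double-positive males to homozygous Confetti females. With unlinked hemizygous drivers, a quarter of embryos will carry all three alleles. Allow about three months to get those studs, and check whether either driver is at Rosa26, since Confetti is too and an animal can carry only two alleles there.

You need both drugs, because dox induces CreERT2 and 4-hydroxytamoxifen activates it. Start dox early, since an idle TRE promoter can lose inducibility in the embryo, probably through silencing, and more 4-hydroxytamoxifen won't compensate. Count noon on plug day as E0.5. Give 1 mg/mL dox with 2 to 5% sucrose in light-protected drinking water from about E3 to E13.5, and one intraperitoneal injection of 4-hydroxytamoxifen at E12.5. Dissolve it in ethanol, dilute into corn oil and evaporate the ethanol. Try 5, 15 and 40 mg/kg, since sparse labeling has to be found empirically. Progesterone at half that dose helps maintain pregnancy, but delivery can still fail, so collect at E18.5. If you need live pups, arrange caesareans and foster mothers, and check that your animal protocol covers everything.

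The early window applies to Rosa26 drivers in retina and may differ for your lines in kidney, so run the top dose first, adding one litter on dox from E10.5 and a positive control on dox from conception. If labeling is weak throughout, try 2 mg/mL dox.

Allow two or three litters per dose, expecting about two useful embryos each and some blank kidneys. Add a litter each for dox alone, 4-hydroxytamoxifen alone and neither drug to measure leak, and use Cre-negative littermates for background fluorescence. If dox alone labels cells, lower it or start at E4. One more litter at E14.5 shows whether labeling starts as isolated cells or pairs. That makes roughly twelve to fifteen pregnancies.

Your ubiquitous driver will also label stroma, ureteric epithelium and vessels, so identify nephron-lineage clones by position and markers such as Six2, using far-red detection. If that proves ambiguous, Six2-CreERT2 is the cleaner alternative and needs no dox.

Fix kidneys for one to two hours in cold 4% PFA and image native fluorescence in thick serial sections, since GFP antibodies can't distinguish CFP, GFP and YFP. Choose the dose giving only a few clusters per color per kidney, because progenitors move around and one clone can scatter across several nephrons.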